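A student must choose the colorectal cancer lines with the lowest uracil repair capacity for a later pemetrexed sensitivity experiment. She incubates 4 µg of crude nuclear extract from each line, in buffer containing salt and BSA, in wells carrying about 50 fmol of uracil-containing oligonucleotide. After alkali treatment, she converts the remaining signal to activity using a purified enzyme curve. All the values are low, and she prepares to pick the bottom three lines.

Question 1: Can these values guide her choice?

Not yet. Without other DNA, extract proteins probably cover the scarce substrate, so her ranking may reflect DNA binding more than repair.

Question 2: Would more extract separate the lines better?

No. Apparent activity tends to fall above roughly 0.5 µg per well, although that threshold is loosely established.

Question 3: What should she do before choosing?

She should repeat the assay with 1 µg/ml herring sperm DNA in samples and standards, confirm by dilution that activity is proportional to protein, and rank by activity per microgram.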